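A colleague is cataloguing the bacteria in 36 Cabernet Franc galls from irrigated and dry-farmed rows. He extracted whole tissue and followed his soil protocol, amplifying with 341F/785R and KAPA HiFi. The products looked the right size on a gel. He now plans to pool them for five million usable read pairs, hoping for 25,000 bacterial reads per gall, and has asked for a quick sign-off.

I would hold this pool. Organelle products are close to bacterial ones in size, so the gel offers little reassurance, and most reads will probably be chloroplast.

He should align against both host organelles and redesign the reverse primer to terminate on a conserved bacterial base that mismatches chloroplast. Near-complete suppression is then possible without blockers. Changing the sequence alone is unsafe, however, because KAPA HiFi can be expected to edit out the mismatch and restore the unwanted product. The replacement needs a phosphorothioate bond between its last two bases, or he must use non-proofreading Taq.

He should also check which taxa he would lose, requiring exact database matches across the five terminal bases.

Findings are not uniform between laboratories, so approval depends on sequencing several extracts with both designs and counting each organelle separately from bacteria. Only with suppression demonstrated can he provisionally anticipate 30–90% bacterial reads and mainly mitochondrial leftovers. If his lowest fraction is 0.3, a 1.5-fold pooling allowance gives 5,000,000 × 0.3 / (25,000 × 1.5) = 40 samples.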